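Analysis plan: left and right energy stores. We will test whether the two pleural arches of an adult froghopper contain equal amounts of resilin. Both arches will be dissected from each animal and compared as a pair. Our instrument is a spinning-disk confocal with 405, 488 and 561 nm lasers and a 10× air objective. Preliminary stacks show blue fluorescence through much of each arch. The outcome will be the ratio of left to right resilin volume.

The shortest laser line is 405 nm, far from resilin's excitation optimum near 320 nm, and it also makes chitinous cuticle fluoresce blue. A spinning disk shares this difficulty with a point scanner, so a ratio of blue volumes would partly compare cuticle.

We will therefore stain the resilin. Cleaned arches will be photographed under wide-field ultraviolet, then left overnight in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100. We will dehydrate them in ethanol and mount them in methyl salicylate, checking on one arch that the dye survives and is detectable at full depth.

Resilin will be recorded with 488 nm excitation and 520–580 nm emission, with an unstained arch defining background. Cuticle will be recorded with 405 nm excitation and 410–465 nm emission. Each resilin volume will equal the dye-positive voxel count times the voxel volume, with z-spacing multiplied by about 1.54 for the air objective.

Because the dye is not chemically specific, its outlines must match the ultraviolet photographs. We will recalculate the ratios at several thresholds.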